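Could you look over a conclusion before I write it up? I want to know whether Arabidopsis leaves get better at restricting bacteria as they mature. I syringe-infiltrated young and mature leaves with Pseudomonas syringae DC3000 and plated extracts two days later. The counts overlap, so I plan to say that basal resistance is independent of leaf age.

First repeat the assay with an existing coronatine-deficient mutant beside its wild-type parent. Wild-type DC3000 can erase an age difference even after infiltration, probably because coronatine suppresses salicylic acid defenses inside the leaf.

Infiltrate both ages on the same plants at OD600 0.0002, confirm matching starting counts, and plate at 48 hours. Calculate young minus mature mean log₁₀ CFU/cm² for each strain. A positive gap confined to the mutant indicates mature-leaf resistance that the wild type overcomes. Results vary between laboratories, so test the age × strain interaction in your own plants.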